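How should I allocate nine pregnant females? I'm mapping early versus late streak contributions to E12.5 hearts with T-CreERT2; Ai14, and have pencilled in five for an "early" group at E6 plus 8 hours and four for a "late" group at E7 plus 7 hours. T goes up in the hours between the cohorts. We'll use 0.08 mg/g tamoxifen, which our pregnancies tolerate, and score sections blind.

Best answer: People will tell you to keep spares for tamoxifen-induced losses, but your dose is already tolerated.

Before counting replicates, ask whether your groups sample separate things. A prolonged treatment begun early also covers the later period, and if later cells react more readily, they can dominate both groups.

Your first dose remains effective for a day or longer. It marks late-derived atria and outflow tract about three times as fully as ventricles, probably because their progenitors express more Cre. You would wrongly assign those structures to the early streak. An E5 dose is no rescue, as it labels sparsely and isn't known to exclude them.

Driver level shapes the result along with dose time, so spend your animals on finding when each chamber stops being labelled. Put three females at each of your times, and three at E7 plus 11 hours. Use two-hour matings, and add staging litters if you can. Calculate labelled over total myocardial area per chamber, comparing within hearts. Ventricles should fade by the second time, and atria and outflow tract by the third. Define "early" as whatever fades first.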